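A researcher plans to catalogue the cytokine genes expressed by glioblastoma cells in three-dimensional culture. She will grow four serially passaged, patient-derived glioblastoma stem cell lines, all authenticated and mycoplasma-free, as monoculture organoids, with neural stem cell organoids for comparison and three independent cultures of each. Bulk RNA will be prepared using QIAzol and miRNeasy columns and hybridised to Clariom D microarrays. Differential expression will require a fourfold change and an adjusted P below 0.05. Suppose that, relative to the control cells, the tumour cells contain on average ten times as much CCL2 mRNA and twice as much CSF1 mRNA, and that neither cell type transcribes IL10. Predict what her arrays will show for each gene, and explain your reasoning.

Let's start with whose RNA reaches the array. Tumour macrophages can express all three genes, so we might worry that some came along from the patients. But they don't keep pace with tumour cells in stem cell medium, and serial passage dilutes them away. We would need a persistent population to get an appreciable signal, which is very unlikely in these established monocultures.

Next we ask how faithfully the array reports ratios. Background and saturation tend to compress them, so tenfold might read as roughly five- to tenfold. To lose CCL2, we would need it squeezed below fourfold, which is unlikely if it is reasonably expressed. An average driven by one exceptional line could also miss significance, though nothing here suggests that.

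So we expect CCL2 to be called upregulated in the tumour organoids. CSF1 should read about twofold higher or a little less, and will miss the fourfold cutoff however small its P value. Its absence from the list won't mean that it is unexpressed or unchanged. IL10 will still return an intensity, because probes always give some background fluorescence, but it should sit at that floor in both groups, with no differential expression.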